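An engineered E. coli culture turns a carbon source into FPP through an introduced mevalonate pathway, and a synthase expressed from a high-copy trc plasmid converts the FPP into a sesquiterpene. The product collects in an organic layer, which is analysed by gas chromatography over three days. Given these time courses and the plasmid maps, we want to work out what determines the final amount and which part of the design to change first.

Begin with a balance on the intermediate:

Rate of change of FPP = supply − synthase flux − other losses.

The chromatograms record accumulated synthase flux, approximately v = kcat × E × F/(Km + F), where E is active enzyme and F is FPP concentration. If E is small, F rises until v nears its ceiling, kcat × E. Pushing the upstream pathway harder then achieves little. FPP also inhibits mevalonate kinase, so supply falls back towards what the synthase can handle.

It follows that raising E should lift the ceiling and probably release that inhibition. Since trc can leave E too low even with optimised codons, express the synthase alone from T7 on a ColE1-type plasmid, in a DE3 host that supplies T7 RNA polymerase. Hold the upstream genes at moderate expression with lacUV5 on p15A.

The equation does not promise that additional transcripts become active enzyme. Gains can range from marginal to about threefold, and experience is limited. Measure yours against a trc version with an identical host and upstream plasmid.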